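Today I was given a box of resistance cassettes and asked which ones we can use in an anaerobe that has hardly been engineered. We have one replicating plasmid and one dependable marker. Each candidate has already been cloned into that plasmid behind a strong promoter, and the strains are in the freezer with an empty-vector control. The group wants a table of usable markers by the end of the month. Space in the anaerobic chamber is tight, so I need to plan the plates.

My first thought is to plate each strain on its gene's namesake antibiotic and cross off the failures. But each failure would describe only one drug on one medium, and I could throw away a good marker.

I'll therefore list the related drugs each gene should counter. The β-lactamase gets carbenicillin as well as ampicillin from day one. Doses won't carry over between analogues, so each gets its own series: 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Putting candidate and control on opposite halves will save space.

I need the lowest dose that stops the control and the highest that the candidate tolerates. These can be less than twofold apart, so threefold steps would be a false economy. Where both strains stop together, I'll subdivide the interval below. Then I'll repeat in broth, where protection can appear despite failure on agar.

Any gene that selects cleanly straight away can skip the extra screening. I'll confirm windows with fresh transformants, a no-DNA control and a plasmid check, since dense spots can flatter resistance. My table will have one verdict per drug and medium, with gaps labelled "untested".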